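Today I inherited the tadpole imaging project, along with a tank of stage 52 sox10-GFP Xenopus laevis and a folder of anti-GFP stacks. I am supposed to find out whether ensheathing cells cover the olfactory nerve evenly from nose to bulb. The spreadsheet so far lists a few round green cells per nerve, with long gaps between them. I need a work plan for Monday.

I can't treat those gaps as bare axons. A few round cells near the surface are what this reporter tends to show, even with anti-GFP. The cells that wrap the bundles are fusiform and appear with vimentin, at something like 300 per nerve. Changing the marker therefore matters more than finishing the spreadsheet.

On Monday I'll electroporate fluorescent dextran into the noses so that the axons are labeled by Thursday. Then I'll fix for one hour, cut horizontal slices at 300 µm, and leave them in 1:250 vimentin antibody for two nights at 4°C. A secondary antibody and a nuclear stain will follow.

I need stacks through the whole nerve, resliced at anterior, middle, and posterior levels. At each level I'll look for vimentin-positive processes around dextran-filled spaces and count the nuclei of bipolar cells at all depths. I'll stop short of the bulb, since its radial glia also stain.

What else could I mistake for coverage? An outer sleeve could be fibroblasts, which may carry vimentin too. Fibronectin should show a few dozen flat cells around the nerve as a whole. Macrophages, visible with mpeg1-GFP, are scarce, rounded, and superficial, so shape alone won't identify my green cells either. I'll weigh marker, shape, depth, and abundance together, and call the glia putative.

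Vimentin only traces the cytoskeleton, so I'll fill single cells by dextran electroporation to see their full reach. If I find superficial sheet-like cells as well as deeper bipolar ones, I'll leave their identity open.

The old stacks can supply an overview, close-ups, and cross-sections labeled "sox10-GFP-positive cells." Nobody knows yet what those cells are.

My expectations rest on one line and sparse counts, and other labs' findings are mixed. I'll make the first batch a GFP and vimentin double stain and get my own numbers.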